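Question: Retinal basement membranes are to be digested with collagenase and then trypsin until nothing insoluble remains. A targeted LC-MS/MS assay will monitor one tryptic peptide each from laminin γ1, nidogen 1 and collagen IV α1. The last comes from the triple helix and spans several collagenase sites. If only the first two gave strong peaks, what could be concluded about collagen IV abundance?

Model answer: Incomplete extraction is the obvious worry, but everything dissolves.

A treatment is being applied that attacks the target, and such treatments often spare more signal than expected. A protein complex clamped around RNA, for instance, withstands a detergent that strips looser partners. However, the measured feature must itself be durable. In untargeted runs of whole digests, collagen IV remains a leading signal, at roughly 13–21% of matrix peak area, probably through its resistant NC1 domains.

This assay monitors no such domain. Its sole collagen peptide is cut by the first enzyme, and the pieces have different masses from the one selected. The ordinary reading is therefore correct: attribute the missing peak to collagenase, report the other two proteins, and draw no conclusion about collagen IV abundance.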